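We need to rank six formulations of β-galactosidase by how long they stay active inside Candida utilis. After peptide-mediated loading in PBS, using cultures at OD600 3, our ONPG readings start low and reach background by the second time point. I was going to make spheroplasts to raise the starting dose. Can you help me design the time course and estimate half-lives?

Load intact, early-log cells in 10 mM MES, pH 6.0, with no salt added, before attempting any fits. Buffer is your strongest lever, and together with younger cells it should lift activity to between double and triple that of standard PBS loading. Spheroplasts gain about the same activity from Xfect as walled cells, and their lysis during the chase could masquerade as decay.

Regrow cultures in YPD, collect them under OD600 1, and resuspend in MES at 4 × 10⁷ cells/mL. Give 4–5 µg of each formulation 30 minutes with Xfect at room temperature, then an hour with cells. Confirm the improvement against PBS once, since it may vary by strain.

Wash, recover for 30 minutes in YPD at 30°C, and begin sampling. Trypsinize and wash every sample before lysis so that surface enzyme does not distort the ranking, and subtract matched no-peptide controls.

Correct per-cell activity for dilution by growth, then plot its natural logarithm against time. If the plot is linear with slope −k, the half-life is ln(2)/k. These lifetimes may include enzyme held in endosomes.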